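Conditions meant to perform one transformation can perform another, creating forms that look authentic. In protein crystallography, a kinase intended for a fused peptide probably also marks the linker joining it to its partner. The linker can then settle backwards into the partner's groove and be modelled as the peptide.

In sulfamide synthesis, prolonged heating with excess base can turn pure amino ester building blocks into mixed stereoisomers, probably by briefly removing protons from their stereocentres. The masses are unchanged, but NMR signals double. In each case, the procedure supplies variety that the starting design never contained.

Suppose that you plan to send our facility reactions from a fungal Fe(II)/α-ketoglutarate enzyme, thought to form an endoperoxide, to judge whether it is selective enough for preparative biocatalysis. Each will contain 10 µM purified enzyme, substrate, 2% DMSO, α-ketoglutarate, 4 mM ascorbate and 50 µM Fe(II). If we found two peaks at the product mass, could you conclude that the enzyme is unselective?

Unbound Fe(II) corresponds to the kinase or the base, and the O–O bond to their unintended targets. Such iron probably rearranges the peroxide after the enzyme has made it, although direct evidence is scant. Selectivity would read low, and you might discard a good catalyst, so two peaks would not justify that conclusion.

Please send reactions with no added iron as your primary samples. Enzyme purified without chelators can retain enough metal to work, whereas the routine supplement can replace its product with an isomer of identical mass. Include a supplemented reaction purely for comparison, and avoid acid when quenching. If the second peak grows at the first one's expense with iron, judge selectivity from the unsupplemented sample.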